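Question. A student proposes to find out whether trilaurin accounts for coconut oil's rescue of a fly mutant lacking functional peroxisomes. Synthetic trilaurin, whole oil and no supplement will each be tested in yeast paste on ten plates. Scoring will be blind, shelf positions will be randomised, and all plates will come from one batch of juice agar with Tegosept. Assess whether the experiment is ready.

Model answer. Every group is exposed to a substance that can aggravate the mutant's defect. Such a substance may interact with one treatment and spare another, producing a bias that neither blinding nor replication removes.

Tegosept (nipagin) can harm mitochondria, which are impaired in this mutant. It can abolish the benefit of synthetic trilaurin while whole oil still rescues, perhaps because the synthetic preparation adds stress of its own. The design therefore risks a convincing false negative.

The student should divide each diet's plates into five with Tegosept and five without, using fresh agar and 25 first-instar larvae apiece, and monitor microbial growth. A matching set of healthy larvae will test for adverse effects. Trilaurin must be judged against the unsupplemented group on its own agar, to distinguish rescue from relief of toxicity. Only if it fails without Tegosept too should the student turn to purity, dose or formulation.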